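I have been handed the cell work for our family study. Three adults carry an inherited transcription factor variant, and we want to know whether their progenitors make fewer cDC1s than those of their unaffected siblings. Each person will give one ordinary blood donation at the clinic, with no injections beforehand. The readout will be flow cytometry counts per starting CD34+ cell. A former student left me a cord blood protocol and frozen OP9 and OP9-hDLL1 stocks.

I can only detect a defect if the siblings' cells grow well. That makes me wary of the inherited protocol. My progenitors will be non-mobilized, and such cells may sit unexpanded in cytokines and then do badly on OP9 alone. Nearly empty wells from everyone would tell me nothing about the variant.

So I will omit the expansion phase and order human bone marrow mesenchymal stromal cells (MSCs). Three MSCs for every OP9-hDLL1 cell should give around 100-fold growth, some ten times what the all-mouse feeders support, and a richer cDC1-like fraction.

On the eve of each visit, I will detach the feeders in 0.05% trypsin and give the MSCs 16 Gy and the OP9-hDLL1 30 Gy. Each well of a round-bottom 96-well plate gets 2,250 MSCs plus 750 OP9-hDLL1. My medium will be IMDM, 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

After 24 hours I will rinse away floaters and put in 1,000 freshly sorted CD3−CD19−CD34+c-KIT+ cells. They need FLT3L at 100 ng/mL, SCF, TPO and GM-CSF each at 5 ng/mL, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. I will refresh half of this every six or seven days.

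For counting, I will use XCR1 with CLEC9A. CD14+ cells here are bright for CD141, so relying on that marker could hide a real deficit.

The support for this recipe is thin, and other labs have had mixed results, with serum-free OP9 also a possible route. I should not assume it transfers. I will first try both feeder combinations on unrelated volunteers and pick one harvest day between 14 and 21. Dividing the cells I need by gated yield per progenitor, and by recovery if I sort, will give my input. Then I can add wells accordingly and book the family.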